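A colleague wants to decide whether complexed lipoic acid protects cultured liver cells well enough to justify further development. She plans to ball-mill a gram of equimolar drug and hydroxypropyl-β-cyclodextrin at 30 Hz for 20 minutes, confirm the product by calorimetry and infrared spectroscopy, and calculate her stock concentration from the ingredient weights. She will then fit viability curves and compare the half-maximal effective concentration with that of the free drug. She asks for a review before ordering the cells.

The potency comparison depends on a stock concentration she has not measured. Milling this way can leave the powder about a third short of lipoic acid while both planned checks look convincing. Her half-maximal concentration would then appear about one and a half times its true value, which could sink a useful formulation. The gap is too uncertain for a fixed correction. She should make the complex by spray-drying, which retains essentially all the drug, verify several fully dissolved portions by HPLC, and base her dilutions on that verified content.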